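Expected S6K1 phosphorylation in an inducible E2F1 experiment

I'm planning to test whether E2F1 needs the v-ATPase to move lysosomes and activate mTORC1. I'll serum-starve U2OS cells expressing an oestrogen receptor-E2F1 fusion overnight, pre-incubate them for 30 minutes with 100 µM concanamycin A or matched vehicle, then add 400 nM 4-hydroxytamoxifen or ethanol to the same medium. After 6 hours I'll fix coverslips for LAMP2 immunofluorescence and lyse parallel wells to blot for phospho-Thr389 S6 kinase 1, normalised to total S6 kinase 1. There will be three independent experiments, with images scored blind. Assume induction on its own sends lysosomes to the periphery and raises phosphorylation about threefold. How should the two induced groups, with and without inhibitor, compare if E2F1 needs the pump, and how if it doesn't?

At 100 µM concanamycin A, the two possibilities may well look the same: I would expect low phospho-Thr389 and disturbed lysosome positioning whether or not E2F1 needs the pump. Check whether you meant 100 nM, and use a nanomolar dose.

Concanamycin A inhibits the v-ATPase at low nanomolar concentrations, and cells are usually given roughly 10 to 100 nM. Your dose is at least a thousand times higher. At micromolar levels it can also inhibit P-type ATPases, and six and a half hours of exposure risks general toxicity in starved cells. Cell stress readily suppresses mTORC1 and alters organelle transport. Matched vehicle, blind scoring and normalising to total S6K1 cannot distinguish that from a specific block.

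Titrate to the lowest dose that abolishes LysoTracker staining while leaving the cells healthy. At that dose, if E2F1 needs the pump's activity, inhibitor-treated cells should keep their lysosomes largely perinuclear and lose most of the threefold rise, while vehicle-treated cells show both responses. If it doesn't, both induced groups should show peripheral lysosomes and a similar fold rise.

Compare each induced group with its own ethanol control, because v-ATPase inhibition can itself lower basal mTORC1 activity and shift lysosomes. A block would be more convincing if knocking down a v-ATPase subunit reproduced it, although even then the pump might simply be a general requirement for mTORC1 activation.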